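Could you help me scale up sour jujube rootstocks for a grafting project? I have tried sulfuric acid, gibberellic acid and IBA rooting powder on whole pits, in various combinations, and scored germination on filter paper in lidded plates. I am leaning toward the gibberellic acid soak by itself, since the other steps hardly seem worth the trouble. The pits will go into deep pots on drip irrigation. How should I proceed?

Run a pilot in those pots first, and include the steps you want to abandon. Plate rankings can reverse under irrigation, possibly because gibberellic acid leaches away before entering an intact pit. The evidence is from a single species, so jujube may differ. Compare untreated pits, each agent alone, scarification plus the soak, and all three, using roughly 70 pits apiece. Scarify, neutralize, wash and dry, then soak, dry and powder. Use your normal mix and drip schedule, wait at least two months, and scale up whichever yields the most living rootstocks per pit.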